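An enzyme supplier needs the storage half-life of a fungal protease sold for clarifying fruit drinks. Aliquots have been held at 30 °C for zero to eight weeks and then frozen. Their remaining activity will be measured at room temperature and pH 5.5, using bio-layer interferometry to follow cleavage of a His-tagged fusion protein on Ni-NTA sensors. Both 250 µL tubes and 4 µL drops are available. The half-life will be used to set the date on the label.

At pH 5.5, a Ni-NTA sensor sheds intact His-tagged protein in a tube, yet shows essentially no net loss in a 4 µL drop. Released protein probably rebinds in the small volume, while cleaved fragments, having no tag, still leave.

To see why this governs the half-life, let the true cleavage rate after storage time T be v₀exp(−kT), assuming first-order inactivation. The measured rate is

r(T) = v₀exp(−kT) + L,

where L is the leaching rate. In a tube, L amounts to a few percent of the bound signal per minute. It contributes proportionally more as the enzyme weakens, so a plot of ln r against T flattens and the product seems to last longer than it does. In a drop, L is near zero and the plot has slope −k.

Obtain the rates as follows, with a single reaction buffer and shaking at 2200 rpm.

1. Collect 30 seconds of baseline in a tube.
2. Load in a drop until saturated, starting from 14 µM substrate for 60 seconds. Keep loading equal across aliquots.
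3. Rinse in a tube for 60 seconds, and move on even though the trace is still sinking.
4. Rinse in a new drop for 30 seconds. This stops the decline and lets the vessel shift pass before measurement.
5. Substitute 4 µL of the stored enzyme, using one dilution for all aliquots, within the range where rate is proportional to concentration.
6. Calculate −Δsignal/Δtime in nm/s over the linear interval, about 2 to 10 seconds, and deduct any drop blank. Deducting tube drift would make the half-life too short.
7. Regress the logarithm of the corrected rate on T, and calculate half-life = ln 2/k.

The assumption that L vanishes rests on a few short runs under narrow conditions. Test it with buffer and inactivated enzyme for the full reading time, and limit drops to about five minutes. If those blanks still fall, as they may with chelators or lower pH, switch capture chemistry.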